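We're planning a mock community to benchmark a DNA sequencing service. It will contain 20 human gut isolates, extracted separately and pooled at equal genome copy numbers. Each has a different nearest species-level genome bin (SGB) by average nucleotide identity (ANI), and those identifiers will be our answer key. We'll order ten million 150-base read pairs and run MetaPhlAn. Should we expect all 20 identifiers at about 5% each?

Unequal lysis is the usual worry with mock communities, but pooling purified DNA takes it out of play. I'd look at the fact that the key is written by one method and the answers by another. When two methods recognise things by different features, a correct detection can arrive under an unexpected name and be marked wrong.

Your key rests on similarity across the genome, while MetaPhlAn goes by marker genes. Expect most identifiers to agree, at roughly the intended share. Any that don't would show up as a missing member alongside an apparent intruder, and you might blame the service for both a dropout and contamination. I can't say whether your 20 include such a case, since no general mismatch rate is established.

An isolate's nearest SGB can differ reproducibly from the one MetaPhlAn reports, even with a strong ANI hit and the same database release. So build the key in the profiler's own terms. Simulate 150-base reads at tenfold coverage from each genome separately, using ART for example, and profile them with exactly the version, database and settings intended for the real run. Each should give one dominant SGB, and several substantial hits would suggest contamination or ambiguous markers. Where the dominant label differs from the ANI label, record both and put the profiler's in the key, with any group suffix. If you later add an isolate that misses the ANI cutoff, label it by this route too. Score the service against that revised list.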